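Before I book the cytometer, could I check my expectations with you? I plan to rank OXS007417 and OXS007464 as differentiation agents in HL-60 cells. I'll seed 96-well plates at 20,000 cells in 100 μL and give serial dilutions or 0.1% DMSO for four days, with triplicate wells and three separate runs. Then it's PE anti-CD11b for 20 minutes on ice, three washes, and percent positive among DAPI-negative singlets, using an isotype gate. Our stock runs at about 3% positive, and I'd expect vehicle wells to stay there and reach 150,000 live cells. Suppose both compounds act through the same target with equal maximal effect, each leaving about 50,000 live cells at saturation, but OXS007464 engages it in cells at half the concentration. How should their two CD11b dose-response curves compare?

With the same target and the same maximal effect, I'd expect two curves of similar shape rising from about 3% to the same plateau, with OXS007464 reaching each level at half the concentration.

What could undo that is the drop in live cells, since percent positive can rise just because negative cells are lost. Could that be enough here? Vehicle wells would hold about 4,500 positive cells, which is 3% of 150,000. Even if all of those remained among the 50,000 treated cells, you'd see only 9% positive, so enrichment can't account for a substantial induction. Fewer cells is also what you'd expect as HL-60 differentiate and stop dividing. And both compounds reduce numbers equally through the same target, so that effect shifts along with engagement and favours neither.

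Use twofold dilutions around the midpoint and compare the fits within each run, since the gap is only 0.3 log units. Your expectation holds: parallel curves with the same top, and an EC50 for OXS007464 about half that of OXS007417.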